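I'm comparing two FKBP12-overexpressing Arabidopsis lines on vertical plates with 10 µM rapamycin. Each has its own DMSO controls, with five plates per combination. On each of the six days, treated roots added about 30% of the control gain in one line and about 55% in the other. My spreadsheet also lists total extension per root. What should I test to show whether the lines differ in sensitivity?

Use total extension. Totals mislead when a drug stops working partway through the assay, as rapamycin can on agar, because recovered days dilute the inhibited ones. Your lines each held the same fraction of control growth through all six days, so the totals represent their responses fairly.

Fit log total extension against line, treatment and their interaction, with plate as a random effect. The interaction tests whether proportional inhibition differs between the lines. Report each line's treated-to-control ratio with a confidence interval.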